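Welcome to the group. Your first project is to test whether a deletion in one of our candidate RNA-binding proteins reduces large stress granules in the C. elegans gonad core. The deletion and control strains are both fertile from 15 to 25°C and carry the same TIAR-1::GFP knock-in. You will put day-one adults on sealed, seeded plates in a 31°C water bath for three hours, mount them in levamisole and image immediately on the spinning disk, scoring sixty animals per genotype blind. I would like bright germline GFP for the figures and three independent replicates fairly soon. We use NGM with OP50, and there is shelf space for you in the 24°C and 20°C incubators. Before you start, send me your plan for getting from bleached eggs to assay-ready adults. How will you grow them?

The 24°C shelf is tempting. I would get adults roughly half a day sooner, and warmth often helps germline transgenes stay expressed. Both strains are fertile there, so sterility is no objection. But the brightness argument mostly concerns transgenes prone to silencing, and I have no indication that this knock-in needs help.

What I will actually score is GFP concentrated into spots large and bright enough to count. That depends on how much TIAR-1 is present and on how severe 31°C is for the animal. Worms adjust their heat tolerance to their growth temperature, and 31°C is a fairly moderate shock. Animals raised at 24°C would face a seven degree step after days of warm acclimation, compared with eleven degrees from 20°C. They might therefore form fewer large granules, which is the very phenotype I am looking for in the deletion. If the controls made few, I could miss a real effect, and if the strains acclimated differently, I could mistake that for an assembly defect. Growing them side by side and scoring sixty blind would fix neither problem. I don't know that 24°C would blunt the response, but half a day per replicate is too little to gain for that risk.

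Could I grow them cool and move them to 24°C overnight for brightness? That puts the warm exposure immediately before the assay, so it keeps the same concern. Time under a coverslip can also provoke granules, but imaging immediately and treating both strains alike already covers that. Bleaching is days removed from the assay and common to both. A developmental delay in the deletion could matter more, since fertility doesn't guarantee equal timing, and matching by stage costs almost nothing.

I'll grow both strains at 20°C throughout, including the mothers I bleach. Eggs will go straight onto NGM with ample OP50 at similar low densities, with a separate bleach for each of the three replicates, staggered over successive days. I'll pick mid-L4s after roughly two days and heat them 24 hours later. I'm confident this is the safer regime, even though 24°C might have worked.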